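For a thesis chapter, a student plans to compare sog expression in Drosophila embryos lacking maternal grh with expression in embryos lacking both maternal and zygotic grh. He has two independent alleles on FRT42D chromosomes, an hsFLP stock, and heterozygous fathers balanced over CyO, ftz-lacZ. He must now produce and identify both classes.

Would the usual first choice, ovoD selection, work? No. The common 2R ovoD chromosome probably disrupts grh, and the required grh/ovoD females die.

How should he obtain the embryos? He should heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, cross the adult females to his non-GFP fathers, and hand-select GFP-negative embryos before fixation. Only mutant clones produce these.

Does an embryo without lacZ stripes lack zygotic grh? It may not, because ftz-lacZ can fail without maternal grh. If well under half show stripes, genotype remains unknown until another marker is validated.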